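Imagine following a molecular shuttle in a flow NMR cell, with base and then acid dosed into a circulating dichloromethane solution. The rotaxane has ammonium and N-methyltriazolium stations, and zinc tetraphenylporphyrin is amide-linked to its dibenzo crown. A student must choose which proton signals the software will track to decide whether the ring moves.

**How do the shifts arise?** Station protons mainly sense charge and hydrogen bonding, whereas the N-methyl is sensitive to nearby aromatic groups.

**Why would searching upfield for the methyl fail?** With this porphyrin crown, base moves it about half a ppm downfield, opposite to plain shuttles.

**What should the software track?** Although not independently calibrated against ring position, three signals behave normally. The triazolium C–H moves about 1.5 ppm downfield, its neighbouring CH₂ 0.7 downfield, and the ammonium's CH₂ neighbours 1.2 upfield. Accept switching when all three move and acid roughly restores them.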